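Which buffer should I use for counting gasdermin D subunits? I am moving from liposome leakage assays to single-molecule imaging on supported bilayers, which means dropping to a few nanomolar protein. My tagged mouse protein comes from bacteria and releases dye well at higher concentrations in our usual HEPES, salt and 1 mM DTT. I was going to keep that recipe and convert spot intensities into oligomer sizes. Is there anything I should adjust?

Take out the DTT, and do not substitute TCEP or 2-mercaptoethanol. At 1 mM, any of them can sharply cut the number of bound spots when the protein is around 2 nM. Good leakage with more protein does not tell you that the buffer works down there.

Remember the protein and caspase stocks too. Each contributes its reductant concentration divided by its dilution factor. Nobody has established a harmless level, so exchange the buffers if you can.

When you image, count spots per area before looking at intensities. Protein that fails to insert can rinse away, leaving a believable histogram drawn from a few survivors. Reports from other labs are mixed, so check your own batch by running a 1 mM DTT sample and an uncleaved control alongside. Once binding looks sound, fit brightness to integer multiples of a monomer standard and correct for dark tags.

If you worry about unprotected cysteines, note that bacterial gasdermin D may already be S-acylated. Test by blocking with N-ethylmaleimide, treating with or without hydroxylamine, capturing the freed thiols and blotting, with C192A as a control.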